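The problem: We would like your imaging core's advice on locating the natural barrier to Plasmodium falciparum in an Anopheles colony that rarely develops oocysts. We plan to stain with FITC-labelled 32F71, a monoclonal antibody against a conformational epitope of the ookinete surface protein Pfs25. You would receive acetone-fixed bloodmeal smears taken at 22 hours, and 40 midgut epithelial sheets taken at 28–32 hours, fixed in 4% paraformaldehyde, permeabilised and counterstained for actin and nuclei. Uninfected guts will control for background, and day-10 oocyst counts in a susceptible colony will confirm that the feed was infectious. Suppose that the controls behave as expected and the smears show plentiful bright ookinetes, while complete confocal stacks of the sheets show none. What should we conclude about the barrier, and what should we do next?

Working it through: Your smears would show that mating and ookinete formation succeed in this colony. It is tempting to read the empty sheets as a failure to cross the peritrophic matrix or enter the epithelium, so we considered how else they could come out empty.

A poor feed is excluded by the ookinetes and the susceptible colony's oocysts. Missing the right focal plane is unlikely with complete stacks, and forty sheets make bad luck a weak explanation unless invasion is rare. Your timing suits invasion, although parasites that entered and were quickly destroyed could already be gone. An inactive antibody is excluded by the bright smears, but only for acetone-fixed material.

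That last qualification matters because the preparation changes exactly where the parasites seem to disappear. Acetone precipitates proteins, whereas paraformaldehyde chemically modifies and crosslinks them, which can abolish a conformational epitope. We also know Pfs25 to be attached by a lipid anchor, so detergent permeabilisation could remove some of it. We do not know whether 32F71 tolerates your treatment, but if it does not, a sheet full of ookinetes would look empty. The actin and nuclear stains would still look excellent, and tiny parasite nuclei would be easy to overlook. Uninfected guts are meant to be dark, and day-10 oocyst counts never test this staining, so every control would pass.

For now, we would conclude only that the barrier probably lies after ookinete formation. Fixation-dependent loss of signal is a serious enough risk that we would not place it before invasion.

Please split an ookinete-rich bloodmeal between acetone fixation and the exact sheet protocol, and send susceptible-colony sheets from the same feed, collected at 28–32 hours and processed alongside yours. If only the acetone preparation stains, we should change the fixation or antibody and repeat the sheets. If the ookinetes stain both ways and the susceptible sheets contain parasites while yours remain empty, you will have good evidence for a block at or before epithelial entry, or for very rapid clearance just after it.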